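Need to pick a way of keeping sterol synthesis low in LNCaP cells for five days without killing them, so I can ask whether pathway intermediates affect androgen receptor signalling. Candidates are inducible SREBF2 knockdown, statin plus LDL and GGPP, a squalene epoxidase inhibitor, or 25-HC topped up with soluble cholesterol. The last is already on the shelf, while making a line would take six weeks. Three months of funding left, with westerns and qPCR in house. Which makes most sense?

I'd use statin plus LDL and GGPP, since it's quick and mevalonate add-back tests specificity. Knockdown costs half your remaining time, and 25-HC activates LXR, which can itself alter androgen signalling. Soluble cholesterol can also cancel 25-HC's repression of sterol synthesis genes. That's uncertain in LNCaP, so before relying on that mix, check by qPCR that HMGCS1 and FDFT1 stay low.

1. Pilot 0.5 to 5 µM atorvastatin with 50 µg/mL LDL and 10 µM GGPP in lipoprotein-deficient serum for five days, refreshing every 48 hours. Use polylysine, as LNCaP detach easily.
2. Check viability and blot for unprenylated RAP1A, which should appear with statin and disappear with GGPP.
3. At fixed DHT, measure AR protein and KLK3 and TMPRSS2 mRNA, with and without 500 µM mevalonate. Keep LDL and GGPP in the controls.

If mevalonate reverses an effect, try the squalene epoxidase inhibitor NB-598 plus LDL. A matching effect points downstream of squalene. It's also your fallback if statin proves toxic.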